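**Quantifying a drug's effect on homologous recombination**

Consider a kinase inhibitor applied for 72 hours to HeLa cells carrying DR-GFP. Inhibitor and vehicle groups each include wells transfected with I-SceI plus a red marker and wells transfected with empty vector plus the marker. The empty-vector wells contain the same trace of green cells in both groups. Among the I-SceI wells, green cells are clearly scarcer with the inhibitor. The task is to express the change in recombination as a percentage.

The standard ratio of drug to vehicle is appropriate for these data. That ratio becomes misleading when a drug makes an integrated reporter fluoresce in the absence of nuclease, since the added green cells can mask a loss of repair. Here the empty-vector wells received the same treatment for the same time, and their fluorescence did not move. There is therefore no reason to repeat the measurement in another assay format.

The calculation proceeds as follows.

1. Gate on live, single cells. Set the green and red thresholds using negative and single-color controls, and apply them to every sample.

2. Record the percentage of green cells and the percentage of red cells in each well. Recombinants are usually a small minority, so collect enough events to count them reliably.

3. Subtract the empty-vector green percentage from that of each I-SceI well. Because this baseline is small and shared, the adjustment will be slight.

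4. Divide the result by the well's red percentage to allow for differences in transfection. Call this value R.

5. Average R across technical replicates. Within each independent experiment, calculate relative recombination as 100 × R(drug)/R(vehicle). Percent inhibition is 100 minus this value.

6. Report the mean and confidence interval across independent experiments, together with the dose and exposure time. Show the empty-vector readings so that readers can see the baseline.

The result may be described as a reduction in homologous recombination at the reporter. As with any such assay, examine viability and cell cycle distribution before claiming that the drug acts directly on the repair machinery, because recombination occurs mainly in S and G2. The unchanged baseline applies to this inhibitor, exposure and reporter line, so keep the same plate layout when any of them changes.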